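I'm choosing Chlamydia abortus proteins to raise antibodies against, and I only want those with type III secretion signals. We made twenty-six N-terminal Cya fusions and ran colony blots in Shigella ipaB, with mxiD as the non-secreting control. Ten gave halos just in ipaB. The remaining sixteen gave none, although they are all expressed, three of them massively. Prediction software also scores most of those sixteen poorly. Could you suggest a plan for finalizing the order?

Your sixteen exclusions would rest on missing halos, which truly secreted fusions often give. Software overlooks real signals too, so it cannot confirm them. Keep the ten positives and proceed as follows.

1. Grow all sixteen to exponential phase in liquid, in both strains. Immunoblot the pellets and supernatants for Cya, concentrating the latter about 25-fold relative to the former.
2. Reprobe every set. Require cAMP receptor protein to be pellet-only, excluding lysis, and IpaD to reach the ipaB supernatant, proving secretion works.
3. Measure unsaturated supernatant (S) and pellet (P) bands and work out (S/c)/(S/c + P). If the supernatant lane represents 25 times more culture, c is 25. This matters especially for your three massive expressers, where a visible band could be a negligible share.
4. Compare with known secreted and non-secreted fusions run alongside, as nobody has validated a cutoff. Add candidates showing a clear share in ipaB only. Score empty supernatants, or traces from massive expressers, as negative. Treat mxiD release, poor expression or failed controls as unresolved.

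Before dropping a negative, check its start codon against orthologs, in case you fused the wrong segment.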